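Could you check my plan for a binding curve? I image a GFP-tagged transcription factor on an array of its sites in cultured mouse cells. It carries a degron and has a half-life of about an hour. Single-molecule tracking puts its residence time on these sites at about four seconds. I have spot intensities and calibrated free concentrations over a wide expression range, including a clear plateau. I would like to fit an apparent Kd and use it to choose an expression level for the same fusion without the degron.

A spot forms as molecules arrive from the free pool, and its steady brightness reflects the balance between arrival and loss. Bound molecules are lost by dissociation or destruction, giving Kd,app = (koff + kdeg)/kon. With a tight binder such as LacI, destruction can be the main exit, and a degron fusion then occupies far fewer sites than stable protein at the same free concentration.

Your factor leaves after four seconds, so koff is about 0.25 per second. Its degradation rate constant is ln 2 divided by 3,600 seconds, or about 0.0002 per second. The factor 1 + kdeg/koff is therefore about 1.001. Virtually every molecule departs before it can be destroyed, and turnover needs no correction.

Go ahead with your fit. Divide each background-subtracted spot intensity by the plateau, and fit that fraction to Cⁿ/(Kd,appⁿ + Cⁿ), where C is free concentration and n is allowed to vary. Pick the lowest concentration near saturation as your target for the stable fusion, and confirm its spots when you first image it.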